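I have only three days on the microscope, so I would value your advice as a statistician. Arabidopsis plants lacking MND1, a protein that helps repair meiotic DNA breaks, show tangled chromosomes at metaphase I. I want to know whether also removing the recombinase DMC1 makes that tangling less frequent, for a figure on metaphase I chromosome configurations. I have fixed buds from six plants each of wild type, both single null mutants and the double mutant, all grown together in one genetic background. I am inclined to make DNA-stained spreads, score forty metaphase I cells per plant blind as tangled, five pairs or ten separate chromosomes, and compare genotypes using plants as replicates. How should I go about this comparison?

Forty cells from one plant share a fixation and often a slide, so they could resemble each other more than cells from different plants. Treating plants as replicates takes care of that. Each gives you one proportion tangled, and your main comparison is the six mnd1 values against the six double mutant values.

Whether six is enough depends on the noise. With forty cells, the standard error of a plant's proportion is at most about eight percentage points. If real variation between plants raised the standard deviation to fifteen, the difference between genotype means would have a standard error near nine. You would usually detect a drop of thirty points, and since tangling is the predominant mnd1 appearance, there is room for a much larger one.

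Biologically, the worry would be that losing DMC1 removes cells before you can score them, making survivors look deceptively tidy. However, Arabidopsis meiocytes carry on through division despite recombination defects. The dmc1 mutant repairs its breaks using RAD51 and reaches metaphase I with ten intact univalents. Those do not line up neatly, but their strong condensation lets you stage them, and your single mutant shows what that looks like in these preparations.

There is also the possibility of mistaking failed pairing for restored meiosis, since both would reduce tangling. Your categories separate them, because five pairs and ten separate chromosomes are counted as different outcomes. A DNA stain is enough to distinguish either from a tangled mass, and blind scoring keeps expectations out of borderline calls. Your question concerns configurations, so you do not need to establish how the breaks were repaired.

I am confident the design answers your question, so go ahead as planned. Show all three categories for each genotype, with individual plants as points, and report the difference in proportion tangled between mnd1 and the double mutant with a 95% Welch interval calculated from the plant values.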